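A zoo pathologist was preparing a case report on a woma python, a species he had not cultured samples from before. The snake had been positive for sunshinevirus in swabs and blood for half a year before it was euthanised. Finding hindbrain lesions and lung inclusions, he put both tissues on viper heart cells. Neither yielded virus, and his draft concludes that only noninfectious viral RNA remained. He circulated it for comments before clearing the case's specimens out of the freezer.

The conclusion does not follow, and he should keep those specimens. In carpet pythons with prolonged infection, damaged brain and lung tend to be culture-negative even when swabs, liver or kidney contain infectious virus. He has tested two unpromising sources.

His best chance is the stored oral-cloacal swab with the highest qPCR load across the whole illness. He should vortex it, clarify the fluid, pass it through a 0.45 µm filter and culture it with antibacterial and antifungal agents. Pooled liver and kidney, homogenised and clarified, should supply a second culture. He should passage both about weekly, look for syncytia and test the supernatants by qPCR, using material from uninfected animals as controls. Another strong swab is the fallback.

This order of preference may not carry over to womas, so he should report the outcome for every specimen, including the original failures. Growth from either new culture would overturn his conclusion. A swab isolate would establish infectious shedding, although it would not show that virus was present in the brain lesions.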